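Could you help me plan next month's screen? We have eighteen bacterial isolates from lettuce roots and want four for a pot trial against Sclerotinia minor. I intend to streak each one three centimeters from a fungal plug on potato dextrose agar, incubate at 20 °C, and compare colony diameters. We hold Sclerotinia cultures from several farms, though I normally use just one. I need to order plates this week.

Order enough for two rounds, because diameters cannot tell you whether the fungus is still alive.

Use Sclerotinia strains from at least two farms, as a bacterium may kill one and spare another. Add fungus-only plates and a non-antagonistic bacterium to reveal the effect of simple crowding. Twenty treatments, two strains and three replicates require 120 plates per round.

In round one, measure before the controls touch the wall, and express inhibition as the percentage reduction from the fungus-only diameter.

For round two, take a 5 mm mycelial plug from the same position on all 120 plates, avoiding the streaks, and place it on clean agar. When controls have spread well, subtract 5 mm from each diameter and calculate 100 × treated regrowth/control regrowth. Consistent zeros suggest killing, but flag any plug with bacterial growth.

Give preference to bacteria that nearly or wholly prevent one strain's regrowth and restrict the other more than the non-antagonist does. Reserve a place for a strong reversible inhibitor, since it might protect lettuce equally well. Identify all four and check their safety before potting.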